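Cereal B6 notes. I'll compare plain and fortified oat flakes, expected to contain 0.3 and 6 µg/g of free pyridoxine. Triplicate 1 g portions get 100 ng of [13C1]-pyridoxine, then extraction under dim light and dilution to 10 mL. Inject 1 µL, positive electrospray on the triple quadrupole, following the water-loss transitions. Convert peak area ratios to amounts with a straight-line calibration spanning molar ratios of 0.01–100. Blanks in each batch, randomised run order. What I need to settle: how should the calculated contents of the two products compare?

Isotope dilution gives a straight line only if analyte and standard contribute negligibly to each other's signals. Here they differ by one mass unit. Pyridoxine has eight carbons, so its natural M+1 isotopologue is roughly 9% of the main peak. Water loss retains every carbon, so that signal appears in the standard's 171→153 transition, alongside the analyte's own 170→152.

Could this bend the response enough to matter? For a true molar ratio r, the area ratio is approximately r/(1 + 0.09r), which levels off near 11.

Plain flakes supply 300 ng against 100 ng of standard, so r is about 3 and the area ratio is roughly 2.4. Fortified flakes supply 6,000 ng, so r is about 60 and the area ratio is roughly 9.4. In that sample, over 80% of the apparent standard signal comes from the vitamin itself.

The true twentyfold difference therefore becomes only about fourfold in area ratio. Fortified flakes will still rank higher, but a straight line across 0.01–100 will give unreliable contents and most likely understate the difference substantially. The exact errors depend on calibrator spacing, weighting and intercept. Blanks and randomisation won't correct this, and diluting the extract leaves the ratio unchanged.

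Switch to a standard at least three mass units heavier. Otherwise, spike each product near its expected content, about 0.3 and 6 µg, and use a narrow calibration that accounts for the overlap.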